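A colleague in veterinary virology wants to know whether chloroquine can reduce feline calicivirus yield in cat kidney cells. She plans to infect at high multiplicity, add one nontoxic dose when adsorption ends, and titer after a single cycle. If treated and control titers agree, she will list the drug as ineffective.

Her plan can demonstrate inhibition, but a normal titer would apply only to that schedule. With enterovirus D68 in H1HeLa cells, continuous 20 mM ammonium chloride leaves final yield normal, while first adding it during exponential growth sharply lowers titer. That reversal is not established for her drug and virus, so she should check.

She should start the same dose in parallel cultures midway through her own growth curve's exponential rise, leave it on, and harvest both schedules together against drug-free controls with matched medium changes. I would approve the plan with that addition.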